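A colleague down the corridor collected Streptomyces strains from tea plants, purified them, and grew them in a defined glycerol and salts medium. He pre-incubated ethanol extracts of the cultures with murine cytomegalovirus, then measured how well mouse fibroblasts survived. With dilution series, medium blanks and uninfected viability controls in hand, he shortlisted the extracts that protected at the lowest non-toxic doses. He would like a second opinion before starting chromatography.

Most people would begin by picking the most potent, well-tolerated extracts, and here that is the right choice.

It can mislead when alcoholic extracts of green tissue meet an enveloped virus. Those usually carry pheophorbide A, a chlorophyll derivative so potent that traces may supply all the protection, even during dark incubation. One then quantifies it, predicts its contribution from the pure compound's curve in the same assay, and prioritizes protection above that prediction. Experience is mixed across laboratories, so anyone extracting the tea leaves themselves should verify the effect in their own system.

His virus is enveloped, but his material comes from purified bacteria grown on glycerol and salts. Streptomyces makes no chlorophyll, and no leaf tissue entered the extraction. With no source of the pigment, he can continue with the normal workflow.

1. He should confirm that the medium blanks and matched solvent controls give no protection, and use the control scatter to estimate noise.
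2. He should express protection as (sample signal − infected control) / (uninfected control − infected control), and repeat the promising dilution series independently.
3. He should inspect virus-free viability at every dose, since toxicity can conceal protection and increased metabolism can exaggerate it.
4. He should fit the curves and favor extracts with strong protection, a low half-protective concentration and a wide gap before toxicity appears.
5. He should partition the best between ethyl acetate and water, assay both phases, and fractionate whichever retains activity.
6. He should compare active fractions with inactive neighbors by LC-MS, check enriched features against known microbial metabolites, and test the candidates as pure compounds.

The activity may turn out to belong to familiar molecules, as in any natural product screen. Nevertheless, his basis for choosing is sound, and the shortlist can stand.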